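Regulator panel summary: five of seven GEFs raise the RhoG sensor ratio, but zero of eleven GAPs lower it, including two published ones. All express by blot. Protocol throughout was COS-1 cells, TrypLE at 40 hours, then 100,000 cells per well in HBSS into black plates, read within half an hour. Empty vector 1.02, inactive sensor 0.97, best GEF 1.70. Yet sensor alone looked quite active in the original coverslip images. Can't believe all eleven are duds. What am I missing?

Your GAPs have almost no room to show an effect. Empty vector is only 0.05 above the inactive sensor, against 0.73 for your best GEF, so the sensor is essentially off already. These are the likely reasons, in order:

1. Detachment has switched RhoG off. Trypsinizing can take a sensor for the related TC10 from nearly fully active to baseline, and your coverslips suggest the same here, though it needs checking for RhoG. That low baseline suits GEFs but hides GAPs. For the GAPs, seed and transfect in coated black, clear-bottom 96-well plates, at roughly 10,000 cells per well, and read them attached, from below.
2. HBSS has removed the serum stimulus. Read in phenol red-free, low-fluorescence medium with HEPES and your usual serum at 37°C, subtracting mock-transfected wells in each channel.
3. Basal activity was always low. Bright protrusions can look impressive while contributing little to a whole-well average, and excess RhoGDI, if you cotransfect it, lowers the baseline further. Compare whole-cell ratios with the inactive sensor on coverslips, and reduce any added GDI.

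To tell these apart, image wild-type, active and inactive sensors attached in medium, attached after 30 minutes in HBSS, and after your full TrypLE protocol. The step where wild type falls toward the inactive sensor is your culprit. If it is low throughout, it's the third explanation.

If attached wild type sits well up toward the active sensor, simply screen the GAPs attached. Otherwise, or if you must keep the suspension protocol, screen them against a GEF-raised baseline. Titrate one of your working GEFs to a ratio of about 1.3 to 1.4, since a saturating dose could mask GAP activity. Either way, keep total DNA constant, and start with the two published GAPs at two or three doses, ideally with an arginine finger mutant as a negative control. Once those work, rerun all eleven.

If the published pair still fail, try their isolated catalytic domains, since full-length GAPs are often autoinhibited, and cross-check by ELMO pull-down from cells lysed on the dish. For now, record the eleven as untested rather than negative. Your five GEF hits still stand, and I'd keep screening GEFs in suspension.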